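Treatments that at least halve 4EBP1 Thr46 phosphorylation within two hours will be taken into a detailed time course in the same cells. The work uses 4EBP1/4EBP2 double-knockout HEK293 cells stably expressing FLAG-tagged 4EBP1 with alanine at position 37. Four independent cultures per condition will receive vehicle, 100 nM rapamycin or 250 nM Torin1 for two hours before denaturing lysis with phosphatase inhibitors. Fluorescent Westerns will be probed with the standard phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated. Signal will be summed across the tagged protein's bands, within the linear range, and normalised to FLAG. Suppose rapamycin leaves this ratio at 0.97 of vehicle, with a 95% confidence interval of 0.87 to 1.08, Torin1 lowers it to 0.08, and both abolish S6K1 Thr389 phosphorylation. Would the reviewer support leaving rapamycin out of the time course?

An antibody that binds when either Thr37 or Thr46 is phosphorylated can conceal the loss of one phosphate, because the other sustains the signal. In wild-type protein, that would make an unchanged band hard to interpret. Here, however, position 37 cannot be phosphorylated, and there is no endogenous 4EBP1 or 4EBP2 to contribute. Signal on the tagged protein therefore reports Thr46. Its fall to 0.08 with Torin1 shows that the antibody still recognises the mutant in a phosphorylation-dependent way, and that the site can lose its phosphate within two hours.

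Inactive rapamycin would also give a ratio near one, but the loss of S6K1 Thr389 phosphorylation shows that the drug reached its target. The contrast is biologically sensible, since rapamycin only partly obstructs substrate access to mTORC1, whereas Torin1 inhibits the catalytic site. Rapamycin could still alter other sites and redistribute 4EBP1 among its bands, but summing them accounts for that. Linear detection excludes saturation, FLAG normalisation allows for changes in abundance, and denaturing lysis with inhibitors limits changes after harvest.

The alanine substitution or the expression level might make this protein respond differently from native 4EBP1. That would limit a claim about ordinary cells, but the time course will use this same line, so the screen tests exactly the material that matters. An effect of longer treatment falls outside the selection rule. A deep, early dip that fully reverses by two hours is not formally excluded, although it is implausible with the drug still present and S6K1 still suppressed.

The remaining question is whether four cultures give enough precision. The interval extends down to 0.87, a reduction of 13%, while the rule requires 50%. A small effect remains possible, but further replicates would have very little chance of bridging that gap.

Leaving rapamycin out is supported with high confidence for this construct and this treatment window. The time course should proceed with Torin1 and vehicle, and no additional experiment is requested.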